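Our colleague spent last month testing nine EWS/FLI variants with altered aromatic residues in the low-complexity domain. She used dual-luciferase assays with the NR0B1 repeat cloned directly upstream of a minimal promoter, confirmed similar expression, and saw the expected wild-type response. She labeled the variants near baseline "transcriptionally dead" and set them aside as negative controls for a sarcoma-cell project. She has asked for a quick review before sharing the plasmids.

The label goes beyond her data. A variant that fails on a lone repeat can perform like wild type within the native promoter and partly restore endogenous targets, making it a poor negative control. How often this happens is unknown.

She should test all nine on her reporter alongside about 1.6 kb of native NR0B1 promoter containing the same repeat and the start site. Only variants resembling an EWS-domain deletion on both count as inactive in these assays. Before using any as controls, she should check them by depletion and rescue.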